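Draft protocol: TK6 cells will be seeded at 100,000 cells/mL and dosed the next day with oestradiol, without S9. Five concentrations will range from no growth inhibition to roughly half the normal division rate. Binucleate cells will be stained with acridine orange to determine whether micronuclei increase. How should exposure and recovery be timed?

Comments: Your upper doses slow the cells, and deadlines suited to vigorous responders make slow ones appear incapable. In vaccinated mice, for example, counting T cells at the antiviral peak can miss a tumour antigen response that develops weeks later.

The equivalent deadline here is the usual 24-hour exposure. It can wrongly clear oestradiol even at cytotoxic doses, probably because too few cells divide during treatment. Recovery cannot stand in for longer exposure, so proceed as follows.

1. Expose for 4, 23 and 48 hours, each with time-matched controls.
2. Keep cultures below one million cells/mL.
3. Wash, then allow 23 hours in 4.5 µg/mL cytochalasin B.
4. Call oestradiol negative without S9 only if all three arms are valid and show no increase.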